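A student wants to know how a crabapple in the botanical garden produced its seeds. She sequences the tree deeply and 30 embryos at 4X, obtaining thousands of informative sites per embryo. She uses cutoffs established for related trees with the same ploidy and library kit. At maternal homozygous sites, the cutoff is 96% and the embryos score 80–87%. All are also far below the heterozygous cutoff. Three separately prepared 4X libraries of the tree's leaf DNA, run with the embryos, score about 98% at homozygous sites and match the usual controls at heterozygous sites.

**What would a hasty verdict of "unreliable family" get wrong?**

It would discard a sound result. Wholesale failure can be an artefact when a mother's genotype matches itself poorly in shallow libraries, dragging her clones below a cutoff taken from relatives. This tree's own libraries score normally on both measures, so that explanation is excluded.

**Why is the borrowed cutoff acceptable here?**

Her leaf libraries were prepared independently and sequenced with the embryos at equal depth. They show that a copy of her genome should score near 98% at homozygous sites, comfortably above 96%. Shared ploidy and chemistry could not have established that alone. The embryos lie at least eleven points below her measured baseline, and there is no reason to fit a special threshold.

**How should the student classify the seeds?**

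She should read the two scores together in the ordinary way. Low homozygous match indicates alleles the mother lacks, and low heterozygous match indicates that her genotype was not inherited intact. All 30 embryos clearly fail both cutoffs, so she should report them as outcrossed.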